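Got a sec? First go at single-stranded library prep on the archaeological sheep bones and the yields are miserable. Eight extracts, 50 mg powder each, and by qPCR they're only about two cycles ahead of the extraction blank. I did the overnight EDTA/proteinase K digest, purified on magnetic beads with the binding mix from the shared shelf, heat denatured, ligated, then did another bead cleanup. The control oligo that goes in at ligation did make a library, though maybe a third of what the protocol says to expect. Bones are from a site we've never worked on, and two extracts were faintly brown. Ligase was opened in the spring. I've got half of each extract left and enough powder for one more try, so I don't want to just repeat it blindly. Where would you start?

I'd start with that shared binding mix. If it's ordinary PEG/salt, it will discard much of the 30 to 50 bp DNA in old bone. Your low control also suggests a second problem: inhibition, loss at the later cleanup, or tired ligase.

Before using more powder, run two tests. First, put a short DNA ladder through each bead step, using digest buffer for the extraction step, and compare with input on a gel. If the short bands vanish, make fresh buffer from an ancient DNA protocol, typically guanidine hydrochloride and isopropanol with silica beads for extraction.

Second, make libraries from the control oligo alone and with a little brown or clear extract, keeping the original extract proportion in scaled-down reactions. Suppression by extract means inhibitors, so use less or repurify on silica. If the oligo alone is poor despite good bead recovery, replace the ligase, ATP-containing buffer and PEG. Also repeat the library qPCR at a further tenfold dilution, where a shift well under 3.3 cycles indicates PCR inhibition.

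If extraction lost the short DNA, the remaining extracts lack it too, so re-extract just two bones with the corrected buffer, alongside a known good bone, and keep the supernatants. If everything passes, poor preservation is likely. Shallow sequencing, including the blank, will show whether there's enough sheep DNA for capture.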